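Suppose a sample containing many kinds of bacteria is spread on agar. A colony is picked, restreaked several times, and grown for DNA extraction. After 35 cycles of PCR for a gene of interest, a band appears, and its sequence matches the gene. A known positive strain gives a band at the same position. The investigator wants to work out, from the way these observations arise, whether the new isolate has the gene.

Product grows as N × E^n, for N starting copies, amplification factor E, and n cycles, until it plateaus. Even traces that outlast restreaking can therefore give correctly sequenced bands.

In qPCR, product crosses a fixed threshold at cycle Cq, so N is proportional to E^(−Cq). Defining ΔCq as known carrier minus isolate, and dividing by a single-copy chromosomal reference, gives R = E_target^ΔCq_target / E_reference^ΔCq_reference.

A gene in every genome predicts R near 1 or higher. Values around 0.001 or less indicate traces. Check this approximate boundary by genome sequencing.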